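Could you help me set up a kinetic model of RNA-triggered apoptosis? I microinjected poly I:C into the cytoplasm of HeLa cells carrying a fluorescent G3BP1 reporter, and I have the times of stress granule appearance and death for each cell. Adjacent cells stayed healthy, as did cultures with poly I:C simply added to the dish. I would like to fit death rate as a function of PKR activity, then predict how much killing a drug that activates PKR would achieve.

Establish whether the model needs a second input before fitting it, or you may badly overpredict the drug's effect. In HeLa, PKR alone kills roughly half the cells. Full, rapid killing after injection also requires TRIF and acidified endosomes. That pathway looks harmless until PKR stops translation and depletes cFLIP, the short-lived inhibitor of caspase 8. Healthy adjacent cells only argue against leakage.

1. Inject wild-type, PKR knockout, TRIF knockout and double knockout cells, tracking them from 3 to 24 hours.
2. Repeat in wild-type cells after six hours in 20 µM chloroquine or, separately, 20 mM ammonium chloride. Confirm that granules still form.
3. Most importantly, calibrate the inputs singly and jointly. Give PKR knockouts expressing gyrase B–PKR either 10 nM coumermycin to activate the fusion, 5 µg/ml external poly I:C, or both.

If joint fractional survival falls below the product of the single survivals, and TRIF deletion removes that gap, include an interaction term. Base your drug prediction on the coumermycin-only condition. Label the second input "TRIF-dependent", since TLR3 remains an inference until you delete it.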